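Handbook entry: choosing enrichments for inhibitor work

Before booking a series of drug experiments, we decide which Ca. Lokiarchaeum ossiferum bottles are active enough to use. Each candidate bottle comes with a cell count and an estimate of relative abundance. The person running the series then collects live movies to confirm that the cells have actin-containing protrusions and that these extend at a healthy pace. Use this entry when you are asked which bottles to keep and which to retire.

1. Split each sample anaerobically, because locating actin and judging vigour require separate aliquots.
2. Give one aliquot original SPY650-FastAct at 1:1,000 for three hours or longer. Do not substitute FastAct_X or SiR-actin, because despite their merits in eukaryotes, they leave even healthy Lokiarchaeum nearly dark.
3. Use this aliquot only to locate actin. The stain roughly halves protrusion growth, though that estimate is tentative, so good bottles can seem sluggish.
4. Rank bottles by length gained per minute in phase-contrast movies of the unstained aliquot, because those rates reflect the culture itself.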